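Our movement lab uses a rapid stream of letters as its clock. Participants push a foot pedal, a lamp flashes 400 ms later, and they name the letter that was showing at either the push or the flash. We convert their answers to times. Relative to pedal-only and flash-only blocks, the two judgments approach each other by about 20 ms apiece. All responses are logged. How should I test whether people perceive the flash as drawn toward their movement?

Each trial leaves two letters in memory, and sometimes people give the wrong one. Both means then move inward by roughly error rate times delay, so 5% would reproduce your shifts with perception unchanged.

Build each participant's normal pedal and flash distributions from their baselines, placing the flash 400 ms later. Fit their untrimmed answers as draws from the wrong distribution with probability p and the right one otherwise. Compare maximum-likelihood fits by AIC with a baseline-only null and causal-inference models, where apparently linked events attract. Interpret shifts perceptually only where causal inference clearly wins, and simulate your letter rate to check that the models are distinguishable.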